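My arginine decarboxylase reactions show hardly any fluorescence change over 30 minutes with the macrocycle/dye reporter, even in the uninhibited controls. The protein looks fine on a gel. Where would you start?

Start by spiking agmatine into a complete reaction without enzyme, including any inhibitor vehicle, at the concentration expected from 10 to 20% conversion. A clear change points to the enzyme, while little change points to the reporter.

1. If the reporter responds, suspect pH or cofactor first, since a gel says nothing about activity. The inducible E. coli enzyme prefers about pH 5.2, whereas the biosynthetic one needs about pH 8 and magnesium. Check the pH after adding arginine, as its free base is strongly alkaline. Preincubate with 10 to 50 µM fresh PLP, then try tenfold more enzyme at 37 °C.

2. If it doesn't respond, compare dye alone with dye plus host, adding the other components one at a time. Salts, amine buffers, enzyme storage additives or too much arginine can displace the dye before you start. Use about 10 mM buffer, desalt the enzyme and lower the arginine as needed. If your controls contain DMSO, try them without it, since it competes for cucurbit[6]uril and 0.5% can erase most of a CB6/DSMI signal. Other host and dye pairs need their own solvent titration.

3. If the dye binds but agmatine barely displaces it, excess host may be absorbing the product. Reduce the host until about half the dye is bound.

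Also compare your first reading with a well lacking enzyme. If it already matches fully converted substrate, the reaction finished before you began reading, so dilute the enzyme.

If everything stays flat, incubate under the enzyme's preferred conditions and look for agmatine by TLC or LC-MS. If there is none, replace the enzyme.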